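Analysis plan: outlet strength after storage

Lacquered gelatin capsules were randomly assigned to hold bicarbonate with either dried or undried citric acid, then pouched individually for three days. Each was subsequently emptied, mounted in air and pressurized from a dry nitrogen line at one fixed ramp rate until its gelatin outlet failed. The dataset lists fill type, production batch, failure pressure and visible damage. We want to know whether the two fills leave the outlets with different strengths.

Dried acid can lower burst pressure indirectly when a capsule makes its own gas under water, because slower inflation apparently leaves the gelatin longer to weaken. These outlets stayed dry and received the same external ramp, so that effect cannot operate.

We will therefore read failure pressure directly as dry outlet strength. We will regress it on fill type and production batch, inspect the residuals, and report the adjusted difference with its 95% confidence interval. Visible damage will be tabulated by fill. No adjustment for reaction speed is needed.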